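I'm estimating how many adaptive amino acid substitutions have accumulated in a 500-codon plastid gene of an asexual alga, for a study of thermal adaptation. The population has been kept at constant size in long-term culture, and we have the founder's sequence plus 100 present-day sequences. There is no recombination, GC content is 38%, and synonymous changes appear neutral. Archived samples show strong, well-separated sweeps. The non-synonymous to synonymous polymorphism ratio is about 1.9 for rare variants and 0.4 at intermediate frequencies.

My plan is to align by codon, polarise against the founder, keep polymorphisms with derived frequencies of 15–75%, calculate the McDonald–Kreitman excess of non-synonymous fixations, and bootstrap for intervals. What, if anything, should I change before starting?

Your calculation counts the non-synonymous fixations beyond those predicted by a baseline ratio. It will call any such excess adaptive, so we need to work out what else could produce one in this population.

Having the founder removes most worry about polarisation. Repeated substitutions should be uncommon over a culture's history, 38% GC affects the polymorphism and fixation counts similarly, and you have no sign of synonymous selection or changing population size.

The fall from 1.9 to 0.4 is more informative. It suggests that many amino acid variants are harmful and are being held at low frequency. Ordinarily you would discard them, just as you propose, because they seldom fix.

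But follow one of your sweeps. A beneficial mutation appears in one cell, perhaps far from this gene, and without recombination that cell's whole genotype takes over. Any mildly harmful variant it carries fixes too, provided the benefit outweighs the cost. A variant at 2% frequency has about a 2% chance of being aboard, and there are many such variants. Your window removes them from the baseline while leaving them among the fixations.

Suppose, for illustration, that a typical cell's variants have a ratio of 1.0. Ten synonymous fixations would then bring about ten amino acid passengers. Your baseline predicts four, so you would report six adaptive changes where there were none. Using all polymorphisms equally would overcorrect, because it gives a singleton the same chance of being carried as a common variant.

I would therefore replace the window with a frequency-weighted baseline. Sum the derived frequencies of all non-synonymous polymorphisms, divide by the corresponding synonymous sum, multiply by the synonymous fixations, and subtract that from the non-synonymous fixations. Check that ratio in archived samples taken just before sweeps, since today's population may still be rebuilding its variation. Also obtain intervals by simulating linked sweeps, because bootstrapping treats sites with a shared history as independent. I am fairly sure your original plan risks overcounting. The replacement may undercount somewhat, since the most harmful variants cannot hitchhike, and with one gene its interval may well include zero.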